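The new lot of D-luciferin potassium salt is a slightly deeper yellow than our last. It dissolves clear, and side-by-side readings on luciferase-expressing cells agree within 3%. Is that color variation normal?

Yes, that's normal. D-luciferin potassium salt ranges from off-white to yellow between lots, depending on crystal size, moisture and trace impurities. A clear solution and readings within 3% are better evidence than color, so use it at your usual concentration.

To keep it performing well:

- Store the powder dry and dark at -20 °C, and let the vial reach room temperature before opening to avoid condensation.
- Make a 15 mg/mL stock in DPBS without calcium or magnesium, filter it, and freeze single-use aliquots. A 1:100 dilution gives the usual 150 µg/mL for cells.
- Save a little of the old powder as a reference.

You only need to repeat the comparison if the powder darkens in storage or your positive control starts to fall.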